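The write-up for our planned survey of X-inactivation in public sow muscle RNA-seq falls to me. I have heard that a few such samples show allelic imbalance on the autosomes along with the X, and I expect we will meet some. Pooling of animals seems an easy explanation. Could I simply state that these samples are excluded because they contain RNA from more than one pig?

That sentence would pass off a guess as a finding. The shared imbalance does occur in public pig data, but its cause is unknown. Mixed individuals could produce it, and so could errors in libraries or genotyping, or regulatory differences between the two parental genomes. My chromosome-level fits won't tell me which applies.

The exclusion is justified whichever it is. X-inactivation doesn't affect autosomes, so once they are imbalanced, I can no longer equate the X ratio with the share of cells using one X. Retaining such samples would likely inflate both our skew estimates and their variance.

I'll process the two autosomes closest in size to the X in every sow, with the same calling, SNP thresholds and folded fit. I can describe 0.60 as a practical cutoff without claiming it is optimal.

My draft will read: "Samples with a folded estimate of 0.60 or greater on either control autosome are excluded, because their X-linked imbalance cannot be attributed to X-inactivation alone. The origin of the autosomal imbalance is unknown."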